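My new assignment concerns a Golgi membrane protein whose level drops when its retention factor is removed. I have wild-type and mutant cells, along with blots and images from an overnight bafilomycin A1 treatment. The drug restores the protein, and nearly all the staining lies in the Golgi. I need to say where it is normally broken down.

The overnight exposure catches my eye. That long in bafilomycin may prevent Golgi exit, hiding the usual destination, though images alone can't prove a block. I'll skip the drug, isolate lysosomes from both genotypes, and blot for the protein and for remnants that staining could miss. Because digestion might leave almost nothing, I'll run untreated cells beside cells given a day of E64d, leupeptin and pepstatin A. Mutant enrichment with fragments, or enrichment uncovered by inhibitors, would point to lysosomes. Seeing neither wouldn't rule them out.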